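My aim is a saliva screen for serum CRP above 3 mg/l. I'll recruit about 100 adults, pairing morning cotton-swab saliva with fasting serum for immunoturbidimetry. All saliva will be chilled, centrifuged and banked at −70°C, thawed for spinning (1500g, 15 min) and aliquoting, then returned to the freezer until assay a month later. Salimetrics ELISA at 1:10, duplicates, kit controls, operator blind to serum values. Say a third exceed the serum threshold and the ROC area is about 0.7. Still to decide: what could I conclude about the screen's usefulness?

A misleading result here would most plausibly arise before the ELISA, because kit controls and duplicates never test what happened in the mouth or on the swab. Cotton can retain protein, and flow rate or gum bleeding can shift salivary CRP independently of serum. A constant fractional loss would leave the ranking, and hence the ROC area, unchanged unless samples fell below the quantification limit. Variable loss would need to be substantial against the wide spread of CRP between people to turn an excellent screen into a modest one. Some blurring is likely, but a reversal is not, and that blurring belongs to the screen as it would actually be used. Paired passive drool from a subset would show whether collection could be improved.

The extra thaw is also invisible to kit controls. However, CRP is fairly robust, every sample receives the same treatment, and a month at −70°C is mild storage, so this is unlikely to matter.

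The result can therefore be read at face value: saliva collected this way carries real but modest information about serum CRP. With about 33 positives and 67 negatives, the 95% interval for the area is roughly 0.59 to 0.81. For a typically shaped curve, a balanced cutoff gives roughly 65% sensitivity and specificity, so about half of positive results would be false and about a fifth of negative results would be missed cases. Demanding 90% sensitivity would leave only about 30% specificity. That is too weak for a standalone screen or to replace serum testing, and any chosen cutoff would need independent validation.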